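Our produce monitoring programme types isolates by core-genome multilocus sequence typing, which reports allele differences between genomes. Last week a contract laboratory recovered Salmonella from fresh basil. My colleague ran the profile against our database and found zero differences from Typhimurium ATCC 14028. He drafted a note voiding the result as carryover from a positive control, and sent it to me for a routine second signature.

The usual approach treats zero allele differences from a control as proof of carryover, but descendants of this strain on real produce can give the same profile. Counting core SNPs would not separate them either. I would not sign yet.

The most useful missing fact is whether anyone who handled the basil uses ATCC 14028. Request the control records and bench dates. Simultaneous manual handling would make carryover plausible, whereas laboratories holding only serovar Nottingham would be unlikely sources.

Next, examine what the allele scheme leaves out. Compare the whole assembly, cleared of stray DNA and sequencing controls, with the reference and its neighbours. An engineered transposon points to laboratory origin, and a newly gained natural plasmid or prophage leans towards outside circulation. Most genomes offer neither clue.

Look for verified recoveries by independent laboratories that do not use the strain, and ask about animals and water at the farm. Have another laboratory culture unopened basil from that lot.

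Meanwhile, keep the detection, and report a lineage found in both laboratory stocks and real infections, with its source unresolved.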